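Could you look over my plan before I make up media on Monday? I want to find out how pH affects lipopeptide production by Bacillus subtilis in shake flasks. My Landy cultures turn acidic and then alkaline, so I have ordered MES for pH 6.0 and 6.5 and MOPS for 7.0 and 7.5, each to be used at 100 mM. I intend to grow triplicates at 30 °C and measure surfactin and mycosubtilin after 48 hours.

Use 100 mM MOPS alone at every pH, and accept slightly more drift. MES at that concentration can leave you with roughly a sixth of the mycosubtilin and much less surfactin, making low pH look falsely poor. Blending the buffers would put every flask at risk.

Add 20.9 g/L MOPS free acid, adjust the complete medium at 30 °C, and filter-sterilize it. Keep pH 6.5 in the series and add an unbuffered control. MOPS buffers weakly at 6.0, so holding that value requires a pH-controlled reactor.

Measure pH, biomass and both products every 12 hours for at least 72 hours, continuing while titers rise. A single 48-hour sample can miss most of the surfactin, and mycosubtilin can peak and then fall. Choose pH and harvest time together from titer, productivity per gram of biomass and product ratio, checking the actual pH curves.

The evidence against MES is limited and may not apply to your strain. Before using your bottle, compare it with MOPS at the same starting pH.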